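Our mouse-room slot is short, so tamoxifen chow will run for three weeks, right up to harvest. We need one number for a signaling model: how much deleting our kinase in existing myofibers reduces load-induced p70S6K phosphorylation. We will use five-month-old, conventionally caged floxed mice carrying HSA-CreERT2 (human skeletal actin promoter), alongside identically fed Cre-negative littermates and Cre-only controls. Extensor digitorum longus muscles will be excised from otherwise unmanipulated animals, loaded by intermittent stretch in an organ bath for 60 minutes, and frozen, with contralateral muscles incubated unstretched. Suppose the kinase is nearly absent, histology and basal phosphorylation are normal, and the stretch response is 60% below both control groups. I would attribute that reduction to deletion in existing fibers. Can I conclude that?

If the kinase supports this response in existing fibers, I expect kinase loss, normal tissue and blunted phosphorylation after stretch, as described. What else could produce that?

Tamoxifen will still be present at harvest, and the chow can reduce food intake, either of which could alter p70S6K signaling. But the controls are identically fed, so those effects are shared. The Cre-negative littermates cover the floxed allele, and the Cre-only mice cover activated Cre. None of these explains a deficit against both groups.

Continued dosing raises a more specific possibility. Nuclei from newly fused satellite cells could recombine once they switch on the actin promoter, so a defect in new or regenerating fibers might pass for one in existing fibers. That would need substantial fusion or regeneration during dosing, as after injury or surgical overload. These mice are five months old, conventionally caged and unmanipulated, so I expect very little nuclear addition to the EDL in three weeks, and normal histology argues against regeneration. Loading begins only after excision, and 60 minutes is far too short to build new fibers. The promoter also spares quiescent satellite cells and nonmuscle cells.

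Could deletion simply have left the muscle sick or shifted its baseline? Normal histology and basal phosphorylation argue against both, and adult induction excludes a developmental defect. Excision and bath stress are shared by the unstretched contralateral muscles and across genotypes. The kinase could act indirectly, but that would still be an effect of deleting it, which is the quantity wanted. With the protein nearly absent, incomplete deletion should hardly dilute the estimate.

I would therefore go ahead as planned. Given those results, I would conclude that deletion in existing fibers reduces stretch-induced p70S6K phosphorylation by about 60% in this preparation.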